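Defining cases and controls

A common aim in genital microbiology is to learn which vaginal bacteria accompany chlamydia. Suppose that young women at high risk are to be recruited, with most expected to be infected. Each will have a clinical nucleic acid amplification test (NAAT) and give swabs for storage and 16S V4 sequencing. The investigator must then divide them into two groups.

The NAAT alone is insufficient. In such women, sequencing can reveal Chlamydia trachomatis DNA that the Aptima Combo 2 NAAT missed. Judging from a small number of cases, roughly one test-negative woman in ten changes group.

Retain chlamydial reads in test-negative women, however much they resemble cross-talk between libraries. Extract DNA from those women's stored cervical or endometrial specimens, which cross-talk cannot affect, and run chlamydial 16S rDNA qPCR in triplicate. Count the confirmed women as positive, and keep the others as controls with the discrepancy noted.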